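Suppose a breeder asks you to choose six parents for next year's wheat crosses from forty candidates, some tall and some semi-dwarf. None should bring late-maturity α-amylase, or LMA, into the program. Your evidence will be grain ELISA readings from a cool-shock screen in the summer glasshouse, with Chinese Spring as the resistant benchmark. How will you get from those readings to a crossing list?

Test the benchmark with and without the shock before you judge any parent against it. Give Hartog, Janz and a susceptible semi-dwarf the same test, using roughly four pots apiece and shocking half the tillers.

Why bother? Because Chinese Spring, like Halberd and Maringa, can turn positive after a summer shock. A candidate that is "no worse than Chinese Spring" could then be susceptible, and you would spend years breeding from it. Summer screens can also rank lines differently from winter ones. We know this from one site's glasshouse, and other labs get mixed results, which is why you check each run.

If your benchmark stays down and the susceptible goes up, keep it. If the shock raises it, a cutoff from shocked Hartog and Janz is worth trying, so long as they barely move and the susceptible is high. That bar could exclude perfectly good tall parents, so retest tall failures without a shock, since susceptible talls express LMA unaided. Then choose your six from those that pass, favoring resistant 7B alleles.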